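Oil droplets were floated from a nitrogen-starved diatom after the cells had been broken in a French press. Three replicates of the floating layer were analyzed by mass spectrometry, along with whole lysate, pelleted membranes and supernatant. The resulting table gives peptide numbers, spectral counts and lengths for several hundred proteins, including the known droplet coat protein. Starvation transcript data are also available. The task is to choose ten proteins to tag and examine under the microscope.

Choose mainly the most abundant proteins in the floating layer, enriched or not. The reason follows from what counts measure.

Longer proteins yield more spectra, so a protein's share is A = (count/length)/Σ(count/length), averaged over replicates. Suppose it forms a share c of true droplet protein, and droplets supply a share p of the layer's protein. Then A is roughly pc. If a control contains a share q of droplet material, enrichment is pc/qc = p/q. Contamination lowers p, while shed coat and leftover droplets may raise q. The ratio can therefore approach one however large c is. This mechanism is unproven, but a flat marker ratio should neither set your threshold nor disqualify the sample. Check instead that the marker is abundant and stained droplets are intact.

Require two peptides and detection in every droplet replicate. Admit anything in the top abundance decile, over tenfold enriched against any control, droplet-exclusive, induced over fivefold, or lipid-related by homology. Remove obvious contaminants and rank by A. Let enrichment against all controls settle near ties, while retaining a few abundant, unenriched proteins. Neither induction nor predicted anchors should override abundance. Support for this ranking is limited, so verify each fusion against a neutral lipid stain.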